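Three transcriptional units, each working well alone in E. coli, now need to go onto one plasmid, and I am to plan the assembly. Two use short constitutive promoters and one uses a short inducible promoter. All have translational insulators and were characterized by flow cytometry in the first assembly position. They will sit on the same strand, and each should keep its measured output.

Two promoters will acquire new upstream scars. RNA polymerase contacts that region, so four changed bases can shift transcription more than tenfold, which translational insulators cannot buffer. Sensitivity differs between promoters, so I must measure each with a reporter behind its intended junctions.

Where output is inadequate, I'll keep the original junction if possible. Otherwise I'll screen, because spacers designed to be neutral behave unpredictably.

In the worst context, I'll insert 36 random bases between scar and promoter by inverse PCR. Each of two 5'-phosphorylated primers carries 18 degenerate bases, and DpnI digestion and blunt ligation follow. I'll run about two 96-well plates through the cytometer, comparing geometric means with the original construct. The inducible promoter needs testing both induced and uninduced, with its regulator present.

I'll retest and sequence matches, treating each spacer and promoter as one part. If nothing matches, I'll change the promoter or ribosome binding site. Finally, I'll reorder the units to check insulation and measure the finished plasmid, since polymerase can reach beyond the spacer.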